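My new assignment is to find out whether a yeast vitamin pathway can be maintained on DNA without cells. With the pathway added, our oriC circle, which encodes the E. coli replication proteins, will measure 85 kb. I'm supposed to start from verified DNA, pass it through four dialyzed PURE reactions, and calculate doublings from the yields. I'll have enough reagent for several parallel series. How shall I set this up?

Each yield comes from a circle making the proteins that copy it, after which a little of the unpurified mixture seeds the next reaction. Unwanted DNA travels along too. With circles near 50 kb, smaller byproducts appear after about two bulk rounds, and 8% dextran suppresses them. That protection isn't established at 85 kb, so I'll test it directly instead of trusting a single series of total yields.

1. I'll confirm that the whole circle amplifies, adding back purified proteins to find shortages. DnaG and SSB get translation-enhancing N-terminal tags, and DnaG gets codon optimization. The construct will also encode Tus and have inward-facing ter sites around oriC.
2. I'll split one stock into duplicate series with and without 8% (w/v) dextran 200,000. The dextran series get it in both reaction and feed throughout.
3. Each 10 µl PURE reaction gets 50 pM DNA, replication-compatible buffer, 7.5 nM T7 RNA polymerase, RNase inhibitor and chaperones. I'll include 60 nM RecG, 0.5 U/µl RecJ, 200 mU/µl exonuclease I, 60 mU/µl exonuclease III and 50 mU/µl exonuclease V.
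4. I'll run nine hours at 37°C and 500 rpm, with a 6–8 kDa membrane and 150 µl of tRNA-free reaction buffer outside.
5. I'll dilute samples fivefold in replication buffer with supercoiling and repair enzymes and 0.2 mg/ml RNase A for 15 minutes at 37°C. Then I'll measure full-length supercoiled DNA against a dilution series on one 0.5% agarose gel.
6. I'll reseed at 50 pM, repeating until four rounds are complete.

If only the dextran lanes stay clean, I'll keep dextran. If both sets do, it's optional and I'll keep monitoring. If dextran lanes develop smaller bands, I'll restart from verified DNA with fewer rounds or try droplets. For a clean series, I'll sum log2(supercoiled output/input) and sequence the final DNA across both oriC and the pathway.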